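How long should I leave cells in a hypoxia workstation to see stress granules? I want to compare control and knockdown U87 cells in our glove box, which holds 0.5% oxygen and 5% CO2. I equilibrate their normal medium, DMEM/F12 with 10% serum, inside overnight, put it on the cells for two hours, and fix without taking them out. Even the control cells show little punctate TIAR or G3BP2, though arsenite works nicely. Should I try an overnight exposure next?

Try a different medium before a longer exposure. DMEM/F12 has about 0.5 mM sodium pyruvate, and pyruvate can keep hypoxic cells from making granules. Equilibrating the bottle removes oxygen but leaves pyruvate, so a perfectly functioning workstation can still give you a false negative. Your arsenite control tests the antibodies without telling you whether the medium allows a hypoxic response. Going overnight would also turn this into a question about chronic hypoxia.

1. Grow both cultures as usual. Obtain high-glucose DMEM with glutamine and no sodium pyruvate. Read the formulation, because many DMEM products contain 1 mM.
2. About an hour before transfer, rinse the cells and put them in this medium, keeping your 10% serum. Add any drug or vehicle at this point, and do the same for the normoxic plates.
3. Take off half the liquid just before transfer to lower the dissolved oxygen. If you keep your exchange inside the box, that bottle must be pyruvate-free too, and the controls need a matching exchange.
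4. Begin with two hours at your present settings. A sealed chamber would need a ten-minute flush and another halfway through, but your workstation maintains its own atmosphere.
5. Keep fixing inside, as granules disappear after 15–30 minutes of reoxygenation. If the knockdown might affect clearance, fix extra plates at intervals through two hours in air.
6. Count cytoplasmic foci that contain both markers in about ten fields, covering at least 100 cells per condition, in triplicate. Give both the percentage of positive cells and the number of granules in each positive cell.

This advice rests on little evidence, and the mechanism is unsettled, so pilot it on your control cells. Run DMEM/F12, pyruvate-free DMEM, and that DMEM with 1 mM pyruvate returned, both inside and outside the box. If returning pyruvate removes the response, you have identified an inhibitor. For the knockdown comparison, use the briefest exposure that works clearly while the normoxic cells remain negative.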